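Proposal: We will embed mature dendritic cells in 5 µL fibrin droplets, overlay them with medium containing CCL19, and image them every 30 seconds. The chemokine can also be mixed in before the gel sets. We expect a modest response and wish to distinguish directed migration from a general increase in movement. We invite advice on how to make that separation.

Review: The tempting reference, equal chemokine in gel and medium, would be a substantial treatment in its own right. Whenever a reference generates part of the signal being sought, subtraction discards that much of the real effect. In tests of whether a protein bursts red blood cells, buffer alone can cause damage that added protein probably prevents, so subtracting the buffer reading can conceal real activity.

Here the unwanted signal would be outward movement. Limited evidence shows that neutrophils in collagen drift slightly outward despite equal additions, possibly because the gel adsorbs attractant and leaves less free inside. For your cells in fibrin this is only a suspicion, but it could make modest chemotaxis look absent.

Please do not assume that equal additions abolish the gradient. For each cell preparation, put CCL19 in the medium only, the gel only, both and neither. Confirm that outward velocity is near zero without chemokine, and use that as the baseline for the medium-only result. Gel-only droplets should send cells inward. Use the equal condition to measure the gain in speed over baseline, and report its outward velocity separately, which will show whether your droplets drift too.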